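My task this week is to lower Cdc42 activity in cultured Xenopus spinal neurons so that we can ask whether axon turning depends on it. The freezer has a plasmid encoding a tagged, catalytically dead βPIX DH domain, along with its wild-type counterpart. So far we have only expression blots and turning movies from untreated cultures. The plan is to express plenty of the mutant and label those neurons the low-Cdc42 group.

That label could be backwards. The mutant would lower activity if it mainly competed for a substrate or activator, but I also have to consider inhibitors. Active non-muscle myosin II keeps Dbl-family GEFs quiet by holding their DH domains. Flooding neurons with a dead domain could dislodge working GEFs and increase Cdc42-GTP.

Published findings are uneven, and I cannot assume that frog neurons behave this way. Before filming, I will establish the direction of the effect by comparing mutant, wild-type and tag alone, with expression, growth factors and collection times matched. I will normalize each active-to-total Cdc42 ratio to the tag-only value and do likewise for Rac1.

If both fragments raise Cdc42 activity, I need another way to suppress it. To explore the cause, I can capture endogenous βPIX with an antibody directed outside the DH domain and see whether it carries proportionally less myosin IIB. Blebbistatin at 50 µM for 30–60 minutes offers an independent test of release. The group gets its label only after the pull-down.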